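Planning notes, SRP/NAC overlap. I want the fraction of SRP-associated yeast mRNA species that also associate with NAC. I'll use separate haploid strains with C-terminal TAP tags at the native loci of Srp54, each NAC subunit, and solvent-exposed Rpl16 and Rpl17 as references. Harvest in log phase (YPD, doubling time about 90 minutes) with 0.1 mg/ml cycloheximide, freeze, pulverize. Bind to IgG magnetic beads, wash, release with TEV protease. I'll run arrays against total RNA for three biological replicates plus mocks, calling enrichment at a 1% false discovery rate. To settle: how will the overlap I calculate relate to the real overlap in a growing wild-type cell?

SRP and NAC bind translating ribosomes near the exit tunnel. Cycloheximide holds those ribosomes on their messages, so purifying either factor brings along the mRNAs being translated. Comparison with total RNA shows which messages each factor favours, the mocks identify bead background, and the ribosomal purifications show how much enrichment comes simply from heavy translation.

Could the tags keep these proteins off ribosomes? Tagged Srp54 is the only copy in its haploid strain, and yeast without working SRP grow very slowly, so a doubling time of about 90 minutes argues strongly that it works. Growth says little about NAC, which is dispensable, but its main ribosome anchor is at the N terminus of the beta subunit, away from the tag, and tagging the subunits separately gives me a cross-check. The Rpl16 and Rpl17 tags are solvent-exposed, and those references don't enter the overlap fraction directly. Native promoters also keep expression near normal. Finally, a tag that prevented binding would give an obviously mock-like RNA yield. I have no reason to expect the tags to distort the result.

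The calculated overlap should therefore be a reasonable estimate of the wild-type overlap between the messages each factor preferentially associates with. I'll divide the number enriched with both Srp54 and at least one NAC subunit by the number enriched with Srp54, and also report each subunit separately. As with any stringent enrichment call, it will lean low as a count of all contacts, since weak or merely average NAC binding won't pass the cutoff.

The figure describes mRNA species, as I intended, so a shared message counts whether the two factors occupy the same ribosome or different ones. I'll go ahead with the strains as designed.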